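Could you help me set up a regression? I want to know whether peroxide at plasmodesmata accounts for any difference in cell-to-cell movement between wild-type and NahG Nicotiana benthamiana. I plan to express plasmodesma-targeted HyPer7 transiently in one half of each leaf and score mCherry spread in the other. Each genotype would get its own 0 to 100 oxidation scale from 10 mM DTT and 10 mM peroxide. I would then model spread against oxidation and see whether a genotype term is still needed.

Change the predictor before fitting anything. At NahG plasmodesmata, 10 mM DTT raises the HyPer7 ratio within three minutes, whereas it lowers the wild-type ratio. Your NahG zero would be too high, shifting those leaves towards lower apparent oxidation. The genotype term could then absorb a calibration error, and you might read it as an effect on movement that is independent of peroxide. Resting NahG ratios look nearly normal, so they would not alert you.

Image both genotypes with the same settings, and include water-infiltrated wild-type leaves in each session. Subtract background, calculate R = F488/F405, and average the plasmodesmata within each leaf. Divide each leaf's value by that session's mean wild-type mock ratio. Do this for both genotypes so that they share one scale with no DTT reading in it.

Should you later want a calibrated scale for other lines, first compare DTT with water at three minutes in each, and require a clear drop. For this experiment, regress mCherry spread on the mock-normalised ratio and genotype, treating plants as the replicates.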